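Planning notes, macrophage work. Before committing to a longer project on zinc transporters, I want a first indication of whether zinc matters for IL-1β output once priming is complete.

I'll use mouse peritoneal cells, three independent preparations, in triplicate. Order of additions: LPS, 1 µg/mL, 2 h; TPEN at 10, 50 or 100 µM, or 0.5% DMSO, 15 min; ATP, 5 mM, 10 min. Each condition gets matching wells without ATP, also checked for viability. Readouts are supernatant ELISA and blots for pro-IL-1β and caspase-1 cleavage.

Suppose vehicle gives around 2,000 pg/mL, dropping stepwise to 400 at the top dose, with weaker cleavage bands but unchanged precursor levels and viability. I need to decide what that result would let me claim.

During two hours in LPS, the macrophage accumulates pro-IL-1β and readies NLRP3. TPEN then crosses its membrane and captures loosely bound zinc within minutes. When ATP arrives, P2X7 opens, potassium leaves and caspase-1 is activated. The cell has spent only 25 minutes with the chelator at collection, all of them after its precursor pool was established.

One concern is that it has begun to die or lose its priming. TPEN causes apoptosis, but generally over hours. Explaining an 80% fall would require losing most responsive cells or most precursor, which the viability checks and blots would reveal.

TPEN also binds copper and iron, so the cell loses access to more than zinc. For either metal to explain the result, its removal would have to disable most of the response within minutes. Exchangeable copper is extremely scarce, and iron in haem and most enzyme centres is not readily extracted that quickly. Labile iron could contribute through redox chemistry, but rapidly exchanging zinc is the likelier target. Rescue with equimolar zinc would help exclude effects unrelated to chelation, although it would not identify the metal, because zinc also occupies the chelator.

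The result would support the claim that acute TPEN treatment reduces ATP-triggered caspase-1 processing and IL-1β release in primed, viable cells, most likely because a step after priming needs available zinc. Weaker cleavage places that step at or upstream of caspase-1 activation. It would not implicate a particular transporter or distinguish a delay from a lasting block, but it is a sound first indication for pursuing the project.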